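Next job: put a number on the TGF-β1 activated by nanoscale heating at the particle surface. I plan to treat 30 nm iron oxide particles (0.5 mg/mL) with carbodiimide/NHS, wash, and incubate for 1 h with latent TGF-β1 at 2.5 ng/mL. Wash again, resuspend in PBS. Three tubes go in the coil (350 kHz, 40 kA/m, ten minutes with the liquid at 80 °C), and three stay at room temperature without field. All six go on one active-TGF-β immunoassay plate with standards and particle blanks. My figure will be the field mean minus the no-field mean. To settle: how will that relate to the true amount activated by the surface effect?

The subtraction isolates a surface effect only if nothing else that activates TGF-β1 differs between the tubes. Here the coil tubes also spend ten minutes in liquid at 80 °C, while the controls stay at room temperature. Could that warming do the job by itself?

It could. Heating to about 80 °C for five to ten minutes is a standard way to activate latent TGF-β1 without any particles. The latency-associated peptide denatures, while the disulfide-stabilised mature dimer largely survives. Coupling to the particles may limit how much is released or detected, but I have no reason to expect it to protect the complex from that much heat. Most of the available latent protein should be activated by the bulk temperature alone, leaving little for a hotter surface to add.

The plate cannot separate these causes. Standards calibrate the signal and particle blanks correct for interference, but active TGF-β1 looks the same however it was heated. I could get a large, reproducible difference with no nanoscale effect at all.

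I need identically loaded tubes taken through the same temperature profile in a water bath without field. At 80 °C both sets will probably be near their ceiling, so a zero difference there would not rule out a surface effect either. The better experiment is to hold the liquid at or below 37 °C during field exposure, using cooling or fewer particles, check it with a fibre-optic probe, and subtract a temperature-matched control. An acid-activated aliquot will show how much is available to activate.

As planned, field minus no-field will overestimate the amount activated by the surface effect, probably greatly. It measures bulk and local heating together, and bulk heating could account for essentially all of it.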